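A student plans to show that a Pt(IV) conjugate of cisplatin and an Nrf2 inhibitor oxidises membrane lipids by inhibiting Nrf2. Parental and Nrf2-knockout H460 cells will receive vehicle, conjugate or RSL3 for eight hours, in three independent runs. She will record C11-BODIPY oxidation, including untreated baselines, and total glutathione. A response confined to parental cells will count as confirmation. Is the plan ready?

Begin by asking what else the deleted gene does. A knockout test assumes that both lines encounter the same amount of active drug. When the gene also supports the drug's conversion from an inactive form, exposure and target can vanish together.

Here the conversion is reduction of Pt(IV), and Nrf2 regulates cellular reductants. Slower reduction would withhold both payloads, so even an effect caused wholly by platinum could appear to require Nrf2. Laboratories disagree on such effects, and each compound needs checking.

The plan therefore cannot yet deliver its confirmation. RSL3 demonstrates only headroom, and a raised baseline can coexist with slow activation. Low glutathione would not prove an activation defect, nor would normal glutathione exclude one, because protein cysteines may be the main reductant.

She should add free cisplatin, free ligand and their combination at matched doses in both lines. Ligand-free Pt(IV) cannot replace cisplatin, since it too needs reducing. For the deciding test, she should compare the genotypes at several times, using total cellular platinum for uptake and DNA-bound platinum divided by total platinum for release.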